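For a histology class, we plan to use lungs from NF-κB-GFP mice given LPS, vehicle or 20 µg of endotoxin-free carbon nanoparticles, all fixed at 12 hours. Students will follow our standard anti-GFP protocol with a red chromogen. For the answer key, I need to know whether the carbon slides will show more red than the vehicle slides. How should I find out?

You have a mild stimulus beside a powerful one, with one detection setting for both. That arrangement can hide small responses, much as a dye plate that exposes strong chitin restoration in yeast can miss partial restoration. Carbon can indeed inflame a lung while GFP staining stays blank, probably because the signal is too faint. Anyone identifying responsive cells would need qPCR of purified populations.

The error arises, though, only when missing colour is taken to mean missing activation. Your key concerns the colour itself, and an invisible response can't change that answer.

Simply stain a few sections from each animal with the class protocol, running all three groups together. Compare them on the students' microscopes, and write the key from the staining you see.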